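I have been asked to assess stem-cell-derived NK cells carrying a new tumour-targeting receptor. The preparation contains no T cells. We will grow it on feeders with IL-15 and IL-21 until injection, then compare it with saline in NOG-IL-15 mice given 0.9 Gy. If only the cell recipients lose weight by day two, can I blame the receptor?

Most people would worry about graft-versus-host disease, but that needs T cells, and we have none.

What catches my attention is the direct passage from culture to test, since cells take their recent conditioning with them. Days in low serum can, for unknown reasons, stop a cancer line forming colonies even after full serum returns. Our cells may likewise remain activated by their medium, and I could condemn a harmless receptor.

Ordinary expanded NK cells can cause acute weight loss in these mice, and a final two to four days without cytokines can prevent it while preserving engraftment. Labs disagree, and I can only suspect it for stem-cell-derived cells. I will wash out all cytokines from half of each culture two days early, test cells with and without the receptor both ways, and weigh daily against irradiation-only controls.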